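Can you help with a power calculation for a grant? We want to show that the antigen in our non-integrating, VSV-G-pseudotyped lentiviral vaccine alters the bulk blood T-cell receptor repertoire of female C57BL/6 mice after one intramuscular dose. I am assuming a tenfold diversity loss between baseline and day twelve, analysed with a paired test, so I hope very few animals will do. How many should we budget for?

That calculation would power you to detect something empty vector does too, since it causes about the same tenfold loss. Budget for two arms, vaccine and empty vector, alike in production, dose, route and timing.

Size them on the repertoire share held by clonotypes above 1%, expecting about a fourfold difference. For 80% power at two-sided 5% significance, start from 16s²/0.6² mice per arm, where s is the between-mouse standard deviation of log10 share, then refine with a t-based calculation. Make individual β-chain segments secondary endpoints, and justify your numbers on the between-arm comparison.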